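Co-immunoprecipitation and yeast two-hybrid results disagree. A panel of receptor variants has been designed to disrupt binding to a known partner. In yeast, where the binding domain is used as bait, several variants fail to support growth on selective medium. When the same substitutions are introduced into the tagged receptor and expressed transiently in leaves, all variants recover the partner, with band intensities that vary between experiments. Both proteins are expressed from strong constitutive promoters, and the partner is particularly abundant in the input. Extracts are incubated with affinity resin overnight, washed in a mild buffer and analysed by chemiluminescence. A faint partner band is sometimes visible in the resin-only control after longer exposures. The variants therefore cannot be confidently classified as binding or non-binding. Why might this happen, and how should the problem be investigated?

The co-IP is probably saturated. Abundant partner and overnight incubation allow weakened variants to bind, including after lysis, while mild washes retain background. Alternatively, the partner may associate with parts of the receptor absent from the yeast bait, or the variants may be unstable in yeast.

- Establish a discriminating co-IP first, using wild type, one yeast-negative variant, a receptor lacking the binding domain and an unrelated tagged bait. Reduce the partner's inoculum five- to tenfold, harvest at two days and bind for one hour at 4 °C. Compare five washes at 150 or 300 mM salt with 0.2% NP-40, transferring the resin to a fresh tube before elution.
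- Blot the yeast baits. Poor accumulation makes failed growth uninformative, so try another fusion orientation or substitution for those variants.
- Test the isolated domain in leaves. If substitutions disrupt only the isolated domain's binding, or the domain-deleted receptor recovers partner above background, additional contacts or bridging proteins are likely. Some NLRs can associate with an effector outside their integrated domain without being activated. If yours is this type of receptor, judge recognition by cell death, with any required helper present.

Once wild type is clearly above background, run the panel in three independent experiments. Quantify unsaturated exposures, normalise partner to recovered receptor and include wild type and the deletion on every blot. Report association as retained, reduced or undetectable, since yeast selection can turn a modest affinity loss into no growth.

If the assays still disagree, measure the purified domains' affinities by surface plasmon resonance or calorimetry, and combine substitutions if a true non-binding domain is needed, although this will not remove association elsewhere in the receptor.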